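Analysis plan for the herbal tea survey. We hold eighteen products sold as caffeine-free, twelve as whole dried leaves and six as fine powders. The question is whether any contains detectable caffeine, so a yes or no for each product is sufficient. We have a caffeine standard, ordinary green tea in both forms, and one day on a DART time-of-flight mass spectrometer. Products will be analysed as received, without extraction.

Every product, leaves included, will be run inside a folded filter-paper cone. Whole leaves look safe to hold in forceps, but hot gas can scorch them and carry fragments into the inlet, just as it carries powder. Lodged material could then make later products appear to contain caffeine. Paper retains the solids while letting desorbed compounds through.

1. Wearing gloves, fold a 7 cm disc of qualitative cellulose filter paper (80 g/m²) in half twice. Use a fresh cone for each run.
2. Place 10 mg of leaf or 20 mg of powder in the tip. Clamp it shut by pressure alone, without glue or staples.
3. Set the source outlet 3 cm from the inlet. Fix the loaded tip on the central gas axis, with the holder outside the stream and a height stop to reproduce the position. Use a printed frame with an open window, since ordinary clamps are untested.
4. Acquire for 30 seconds in positive mode with helium at 3 L/min. Start leaves at 350 °C with the grid at 50 V, and powders at 200 °C and 350 V.
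5. Because these are only starting values, first run each green tea in triplicate. Adjust height and temperature until protonated caffeine, at m/z 195.088, consistently exceeds a signal-to-noise ratio of 3. Stay within 400 °C and one minute to avoid damaging paper and sample.
6. Run an empty mounted cone at each setting. Ambient peaks near m/z 114.091, 149.023 and 279.159 are common.
7. After strong samples, repeat the blank, inspect the interface for particles and check for scorching.

Enclosure can cut signal-to-noise to about a third, so negatives will be reported as "not detected". Trace or quantitative questions will go to extraction and LC-MS/MS. Support for the method comes from one instrument, with cleanliness judged largely by eye, so our own blanks must confirm that it works here.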